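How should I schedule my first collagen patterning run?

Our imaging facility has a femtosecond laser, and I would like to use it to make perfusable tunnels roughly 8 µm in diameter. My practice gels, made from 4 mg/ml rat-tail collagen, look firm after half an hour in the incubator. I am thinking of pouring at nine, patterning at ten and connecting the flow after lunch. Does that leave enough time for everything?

Pour the day before, and let the set gel sit hydrated for around 24 hours before patterning. Your tunnels are opened by laser-generated bubbles. In hour-old collagen, however firm it looks, expect them to close as those bubbles collapse, whereas day-old gel can keep them open. Don't trust an immediate picture, because gas can remain for two hours. Once it clears, check that 0.5 µm fluorescent beads travel right through. The timing rests on limited, qualitative evidence, so if you need a faster turnaround, try identical tunnels at several gel ages first.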